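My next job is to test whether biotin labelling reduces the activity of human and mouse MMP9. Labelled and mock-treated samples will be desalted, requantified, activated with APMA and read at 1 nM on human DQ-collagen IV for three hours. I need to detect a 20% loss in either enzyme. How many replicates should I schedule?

Protein lost during desalting could mimic damage, but requantifying takes care of that.

What I haven't established is that one readout suits both species. Related enzymes can differ in what they digest, and replication can't reveal a fractional drop in a signal that was never there.

My human control should rise, but the mouse control will probably follow the blank even if fully active. That behaviour is unexplained and only lightly documented. If it holds, labelled and mock mouse samples will agree however many I run, and I could wrongly call the label harmless.

I can't treat these enzymes as interchangeable on human collagen IV, so the substrate must change before I count wells. I'll pilot 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse enzyme, and dilute to find where rates are proportional to concentration. Then I'll use the scatter in blank-corrected gelatin slopes among independently treated samples to calculate the replicates each species needs.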